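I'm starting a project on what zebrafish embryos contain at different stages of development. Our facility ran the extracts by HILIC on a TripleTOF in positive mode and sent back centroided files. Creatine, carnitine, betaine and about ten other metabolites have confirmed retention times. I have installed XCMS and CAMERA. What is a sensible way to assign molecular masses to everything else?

Your priority is keeping weak adducts and fragments, because CAMERA cannot assign a mass from one ion. The default centWave prefilter can strip out most of them while the familiar protonated peaks remain reassuringly visible.

Write down the ions that co-elute with your confirmed metabolites in the raw data, including early eluters. Then run `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, widening the peak range if your HILIC separation requires it. It will take longer and return more features. Raise the prefilter or `snthresh` only as far as your recorded ions allow.

Next, form groups with `groupFWHM`. Try annotation with and without `groupCorr`, easing its cutoff if it pulls true partners apart. Wherever a known mass is missed, look for a lost peak, a split group or a missing adduct rule. Treat leftover features as possible [M+H]+ ions, and overlay chromatograms before trusting assignments, since creatinine has exactly the mass of dehydrated creatine.

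These recommendations come from limited TripleTOF experience, so also run one embryo file with the default prefilter and compare.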